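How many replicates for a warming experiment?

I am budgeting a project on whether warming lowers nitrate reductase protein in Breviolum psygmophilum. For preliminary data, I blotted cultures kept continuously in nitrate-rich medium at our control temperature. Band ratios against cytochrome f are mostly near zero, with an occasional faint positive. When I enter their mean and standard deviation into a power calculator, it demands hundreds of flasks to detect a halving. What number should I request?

Best answer: Breviolum growing steadily on ample nitrate gives faint, erratic or absent nitrate reductase bands even when the assay works. Your calculation therefore probably describes noise near the detection limit, where a halving would be invisible.

Get new preliminary data from at least three independent cultures. Remove nitrogen for four days, take baselines, then add 500 μM nitrate without ammonium, keeping separate ammonium and nitrogen-free controls. Use about 150 μmol photons per square metre per second and extract promptly at three and six hours. Run purified plant enzyme too. Divide the 110 kDa signal by the 32 kDa cytochrome f signal after subtracting background. Check the timing at both temperatures, since it may not carry over.

From the induced ratios, estimate flasks per group as roughly 16 × (standard deviation ÷ difference to detect)², for 80% power at a two-sided 5% level. Add a few if the answer is small. Describe your endpoint as inducible protein, because showing that warming reduces assimilation would take activity or isotope measurements.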